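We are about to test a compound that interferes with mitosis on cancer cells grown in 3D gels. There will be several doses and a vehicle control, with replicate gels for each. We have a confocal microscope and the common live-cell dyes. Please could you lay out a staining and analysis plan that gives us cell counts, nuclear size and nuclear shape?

Identify cells by their bodies and treat nuclear status as a result. A drug can leave about half the cells without a Hoechst-visible nucleus, largely unflagged by a dead-cell dye. Starting from nuclei would omit them, overstating cell loss and understating damage. That estimate rests on high-dose FDI-6, so pilot your own compound.

1. Incubate live gels in 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes, with 5 µg/mL Hoechst 33342 present for the final 8 minutes. Acquire transmitted light too.
2. Find bodies in the calcein channel without nuclear seeds. Skip roundness filters, which reject thin, protruding cells. Add ethidium-positive dead cells and mark bodies found only by transmitted light.
3. Enter one row per body. Report inseparable clusters as colonies, by number and size, without estimating their cell content from nuclei.
4. Derive thresholds from background and vehicle cells at comparable depths. Look at treated cells before fixing a debris cutoff, so small nuclei and fragments survive it.
5. Detect DNA separately and link each piece to its body. Record fragment number, total nuclear size, shape and status as intact, fragmented or undetectable. Retain rows without DNA signal, leaving size and shape missing.
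6. Summarize each gel by total cells, fragmented fraction and f, the count without detectable nuclei divided by all cells. Always show f with the morphology, which represents only 1 − f of the population.
7. Validate every condition against blinded manual body counts, expecting f near zero in vehicle. Search whole stacks for out-of-plane nuclei, and image unstained, treated gels for compound fluorescence.
8. Confirm missing nuclei after fixation with lamin staining or another DNA dye, because quenching, reduced uptake or efflux could hide them. Do not take calcein staining as proof that cells can divide.

If nearly every body in the pilot holds one nucleus under all treatments, standard nuclear segmentation will do.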